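Skimming, I would take faint RARβ staining in the late chick tailbud to mean little retinoic acid signalling. Yet the signal is active, and another responding gene, Crabp2, shows it. Possibly RARβ needs a different combination of receptors to switch on.

Similarly, a yeast protein's DNA binding sites can be mapped by tethering a cutting enzyme to it. Shorten the tether and the cuts may vanish, probably because the enzyme cannot reach the DNA. Both methods seem to demand something beyond the event they report.

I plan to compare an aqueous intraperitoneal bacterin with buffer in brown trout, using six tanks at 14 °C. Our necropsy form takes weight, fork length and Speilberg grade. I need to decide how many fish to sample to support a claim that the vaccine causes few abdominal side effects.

My calculation would assume that an affected fish gets a raised grade. But Speilberg counts pigment only at grades 5–6, alongside severe adhesions. Adhesions are my equivalent of the right receptors or a long enough tether. Without them, adding fish would only make a false reassurance more precise. Nor will one substitute readout do, since several lesions could escape.

Rainbow trout develop pigment without adhesions after plain bacterin. For brown trout that is only a suspicion, so I'll pilot ten fish per group at each of three and ten weeks, adding uninjected controls. I'll grade pigment and adhesions separately from 0 to 3, record distension and fluid, and stain the injection site and organs with martius scarlet blue for fibrin. Excess lesions in low-scoring vaccinates would confirm the gap. Then I'll size the main trial from each finding's frequency, allowing for tank effects.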